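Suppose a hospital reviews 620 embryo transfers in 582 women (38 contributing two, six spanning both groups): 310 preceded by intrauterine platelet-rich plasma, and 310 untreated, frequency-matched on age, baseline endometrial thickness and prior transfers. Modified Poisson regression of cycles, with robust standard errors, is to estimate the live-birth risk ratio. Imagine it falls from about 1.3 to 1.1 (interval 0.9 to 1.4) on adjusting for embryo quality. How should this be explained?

I first wonder whether the repeat cycles matter, since two transfers in one woman are not independent. Only 76 of the 620 cycles are paired, though. Even perfect correlation would inflate the variance by roughly 12% and the standard error by about 6%, and realistic correlation would do much less. Clustering the errors by woman is easy, but it would barely move the interval and could not explain the fall in the estimate.

Next I ask whether adjustment could be removing part of a real benefit. That would require the plasma to improve embryo quality, but it is placed in the uterus while the embryos are graded in the laboratory, so I see no plausible route. Risk ratios also do not shift merely because a balanced predictor enters the model, as odds ratios can.

I would explain the change as confounding by embryo quality. The treated cycles evidently received better embryos, which the matching did not prevent, and this accounts for much of the apparent advantage. Tabulating embryo grade by group should show it. I would report 1.1 (0.9 to 1.4) as the main result, which gives no clear evidence of benefit while remaining compatible with slight harm or a worthwhile gain.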